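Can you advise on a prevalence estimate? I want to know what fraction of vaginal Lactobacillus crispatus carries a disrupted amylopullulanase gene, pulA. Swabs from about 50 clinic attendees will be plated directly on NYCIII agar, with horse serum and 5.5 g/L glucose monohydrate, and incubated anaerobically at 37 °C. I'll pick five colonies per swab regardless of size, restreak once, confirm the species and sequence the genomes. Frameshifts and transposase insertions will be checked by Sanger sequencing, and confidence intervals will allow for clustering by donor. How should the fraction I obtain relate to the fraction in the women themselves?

Let's follow a cell from swab to sequence and ask where a pulA mutant could gain ground. The enzyme helps cells use glycogen, but our plates supply 5 g/L of glucose itself, about 28 mM, so both genotypes have plenty to eat. Mutants might save a little by not making a large surface protein. However, we are plating directly, so each founder grows into its own colony, with no shared broth in which one can take over. Even a 5% growth advantage over roughly 25 doublings gives only two to three times as many cells per colony, and we pick regardless of size. To turn a true 5% into an apparent 30%, mutants would need to form colonies about eight times as efficiently, and nothing about this medium suggests that.

Next, could the disruptions arise in culture? We have roughly 50 to 75 generations before sequencing. At a generous rough inactivation rate of one in 100,000 per generation, fewer than 0.1% of lineages would be affected. Modest selection would still leave them rare, and the consensus sequence would report the founder.

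Finally, five colonies will miss a variant making up 10% of one woman's population about 59% of the time. That limits our ability to call her a carrier, but does not bias the pooled fraction.

So we should expect our fraction to approximate the average fraction among these women who carry culturable L. crispatus, without substantial culture inflation. Because colonies from one donor will often be clonal, our interval will be roughly 10 to 15 percentage points either way at intermediate prevalence, and wider if many swabs yield none.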